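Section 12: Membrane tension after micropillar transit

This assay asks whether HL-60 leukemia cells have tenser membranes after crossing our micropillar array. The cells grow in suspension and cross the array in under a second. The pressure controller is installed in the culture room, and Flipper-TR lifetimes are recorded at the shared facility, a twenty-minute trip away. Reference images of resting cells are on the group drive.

The twenty-minute trip may outlast the response, so fix cells beside the array. Prestained cells can retain their lifetime increase after fixation.

1. Stain beforehand (1 µM, 40 minutes, 37 °C), because staining fixed cells is unvalidated.
2. Fix input cells, fresh outflow and outflow rested ten minutes, to separate response from recovery. Catch fresh outflow directly in fixative, since delay costs signal.
3. Fix stained controls in full-strength PBS and, while swollen, in half-strength PBS. Evidence across cell types is lacking, so always include this pair.
4. Treat all tubes alike for comparability, with 4% paraformaldehyde for 15 minutes at room temperature and two rinses.
5. Immobilize cells on poly-L-lysine glass and image their equators after matching delays, so that sample age cannot bias the comparison.
6. Take the photon-dominant lifetime from a biexponential fit, and view the maps, because means hide patches.
7. Accept a null only if swollen controls read above isotonic ones. Otherwise, fix sooner or image live.
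8. Report relative shifts, because live tension calibrations do not apply.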